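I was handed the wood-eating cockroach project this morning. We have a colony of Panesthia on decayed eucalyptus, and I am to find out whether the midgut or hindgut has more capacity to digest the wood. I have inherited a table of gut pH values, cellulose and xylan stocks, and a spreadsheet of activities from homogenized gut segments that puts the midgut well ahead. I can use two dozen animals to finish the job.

The routine thing would be to grind more segments, but that would credit the midgut with every enzyme in its wall. The wood sits inside the peritrophic membrane, probably beyond their reach. If most midgut activity is in tissue and most hindgut activity is in the contents, the spreadsheet could have the order backward. Neither more replicates nor another denominator would tell me, so I need to empty the segments before disrupting them.

I'll weigh the animals in pairs and take the midgut, front hindgut, and rear hindgut. Each goes into a dish of its own holding about 100 µL of cold buffer at the tabulated luminal pH. I'll cut along its length, making sure the peritrophic membrane opens, and rinse lightly. I must not scrape, or I'll put epithelium into the very sample I want free of it. Liquid and all the wood go into one tube, the wall goes into another, and then I can bead beat.

I'll save the supernatants from a 4°C spin at 20,000 × g for 10 minutes. The pellets matter too, since a good deal of enzyme may stick to wood. They get a protease inhibitor wash, 10 minutes in mild lysis detergent on ice, and another spin. Both extracts will be assayed at their region's pH with their own blanks.

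My spreadsheet will multiply µmol of reducing sugar per minute by the ratio of extract volume to assayed volume, then divide by the pair's mass. I'll total the extracts, total the hindgut parts, and compare contents pair by pair. Walls and single compartments get their own columns, because a hindgut lead might appear only after summing.

I'll reserve some animals for intact segments. If my fractions add up to much less than those, I should suspect losses at the bench.

I shouldn't assume a reversal. Support for it is narrow, and at least one termite keeps most midgut cellulase in the lumen. Similar luminal shares across my regions would vindicate the old ranking. Either way, I won't have measured actual digestion or lignin breakdown.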